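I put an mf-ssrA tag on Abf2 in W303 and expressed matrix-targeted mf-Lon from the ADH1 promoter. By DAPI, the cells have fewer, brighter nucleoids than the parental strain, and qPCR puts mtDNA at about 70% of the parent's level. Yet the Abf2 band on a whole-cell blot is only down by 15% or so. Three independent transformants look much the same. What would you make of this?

I'd first suspect mf-Lon itself, which at ADH1 levels can give fewer, brighter nucleoids without any tagged target. The tag may also be impairing Abf2, which would fit the reduced mtDNA. A 15% drop is within western noise and unlikely to cause either. Three matching transformants argue against a clonal accident, but comparison with the parent can't separate the tag from the protease.

Degradation may barely have started. In ade2 W303 it needs adenine to run low, so log-phase or adenine-rich cultures show little loss. Alternatively, the blot understates depletion, because the signal is saturated or includes unimported precursor. Abf2 levels also tend to follow mtDNA, so your small drop needn't reflect mf-Lon activity at all.

Repeat the DAPI and qPCR on parent, tag-only, Lon-only and combined strains at matched OD. If the tag alone reproduces the phenotype, try a flexible linker or another degron variant, keeping it C-terminal. If Lon alone does, lower its expression. If it takes both, blot a twofold dilution series of proteinase K-treated mitochondria, ideally with anti-Abf2. Catalytically dead Lon will then help distinguish degradation from simple binding.

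Score petites alongside, since Abf2-compromised cells lose mtDNA on glucose and your 70% could be an average that includes cells with none. Preculturing in glycerol selects against those.

For the real experiment, I'd grow all four strains in synthetic medium with 50 mg/L adenine, then wash into medium with 1% glucose and 0 to 2 mg/L adenine. Sample hourly for at least 4 hours and check that Abf2 falls before the nucleoids change relative to the controls.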